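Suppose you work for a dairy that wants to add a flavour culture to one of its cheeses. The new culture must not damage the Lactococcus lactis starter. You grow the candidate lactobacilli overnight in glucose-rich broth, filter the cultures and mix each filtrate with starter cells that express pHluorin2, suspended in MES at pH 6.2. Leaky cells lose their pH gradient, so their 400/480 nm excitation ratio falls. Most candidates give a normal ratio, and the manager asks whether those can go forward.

You cannot tell yet. Think about what else is in those filtrates. Lactobacilli can leave broth at pH 4 to 4.5 with around 100 mM lactate. Such a liquid can dim pHluorin2 and wipe out both excitation peaks, even in an equal volume of 200 mM MES. Your reader still divides one number by another, but the answer no longer describes membranes. A harmful candidate can look harmless, and the reverse. Acid and lactate can also kill together at lactate levels that cells tolerate near pH 6.

So the first and most important step is to titrate each filtrate to pH 6.2 with NaOH. Anywhere from 5.5 to 6.5 will do initially.

Second, mix 1:1 with buffered cells and wait 30 minutes. Include sterile broth, neutralized filtrates from a known bacteriocin producer and a non-producer, and fully permeabilized cells. For Listeria that takes 10 µg/mL nisin, but establish the dose for your starter.

Third, collect emission at 520 nm, exciting at 400, 440 and 480 nm. Why the extra reading? Two peaks must have a valley between them. Calculate a = (F400 − 2 × F440 + F480)/3200 for every well, including the reassuring ones. Unless a is positive, the well is invalid, so check its pH and repeat it. Give dim or borderline wells a full scan against the controls. Cells that are merely permeabilized at pH 6.2 keep both peaks.

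Fourth, for valid wells, take R = F400/F480 and calculate percent intact as 100 × (R − Rpermeabilized)/(Rbroth − Rpermeabilized). Flag values of 50% or less, and confirm them with fresh filtrate at exactly pH 6.2.

Finally, catch inhibitors that spare membranes by adding an equal volume of rich broth and comparing the four-hour rise in absorbance at 600 nm with untreated and antibiotic controls.

The collapse is known from a Listeria sensor, and its mechanism and frequency are unsettled, so scan your starter with raw and neutralized filtrates. Even a valid negative covers only this sensor, dose and way of growing the candidate.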